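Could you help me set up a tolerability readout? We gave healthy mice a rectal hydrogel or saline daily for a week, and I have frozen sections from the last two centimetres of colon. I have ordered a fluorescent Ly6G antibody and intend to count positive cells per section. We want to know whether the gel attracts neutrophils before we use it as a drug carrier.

Add neutrophil elastase, EpCAM and DAPI to your order. Absorptive cells lining the distal mouse colon express Ly6G strongly even in health, unlike those at the proximal end. Your saline group could therefore look inflamed, and a gel that strips the lining could look soothing.

Identify EpCAM-positive epithelium first, then count only elastase-positive, EpCAM-negative cells, checking some for ring-shaped or lobed nuclei. Cut every specimen at the same distance from the anus. Try the panel on untreated distal colon first, where the neutrophil count should be close to zero.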